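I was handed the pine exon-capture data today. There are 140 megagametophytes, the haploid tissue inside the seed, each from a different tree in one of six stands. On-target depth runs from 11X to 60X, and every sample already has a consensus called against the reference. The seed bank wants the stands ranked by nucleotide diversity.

My instinct is to keep only bases called everywhere, but variable bases drop out first, so I'd be ranking mostly conserved, reference-like sequence. Shallow samples will still understate differences, so I need to select samples. I'll plot distance to a fixed panel, equally related to all stands, against on-target depth and keep samples on the plateau. Each pair gets differences divided by all its jointly called bases, whatever others lack. Stands without two deep samples get only a diversity ratio against similarly shallow samples from one well-sampled stand, over the same exons.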